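To measure how much endoplasmic reticulum a yeast cell recycles, we tag it and watch the vacuole clip the tag off. DTT sets off this recycling, but probably slows the clipping as well. It can therefore seem a weaker trigger than nitrogen starvation when it is stronger, and a fair comparison needs a readout without protein breakdown.

The point reaches well beyond yeast. If cells perform part of your assay for you, your treatment may change how well they perform it.

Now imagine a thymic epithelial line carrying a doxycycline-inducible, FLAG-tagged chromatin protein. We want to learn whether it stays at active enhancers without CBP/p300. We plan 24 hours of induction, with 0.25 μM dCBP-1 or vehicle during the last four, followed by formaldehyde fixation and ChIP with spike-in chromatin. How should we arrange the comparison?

Which part of this assay do the cells perform? They make the tagged protein, and our degrader acts on transcription. Binding stands where recycling stood, and expression where clipping stood. If expression increases, the signal will flatter the binding, and a protein that needs CBP/p300 could appear indifferent to it.

As it happens, removing these coactivators even briefly can raise output from a doxycycline-inducible transgene. That is known from just one line, and its power to hide lost binding is inferred. We can't skip expression as we skipped clipping, and spike-ins correct only sample handling, so we must match the protein experimentally. Quantify it in nuclei from both arms by immunoblot, using the full schedule. Where levels differ, titrate doxycycline in the degrader arm to reach the vehicle level. Run ChIP at those doses, confirming abundance and depletion in the same cells.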